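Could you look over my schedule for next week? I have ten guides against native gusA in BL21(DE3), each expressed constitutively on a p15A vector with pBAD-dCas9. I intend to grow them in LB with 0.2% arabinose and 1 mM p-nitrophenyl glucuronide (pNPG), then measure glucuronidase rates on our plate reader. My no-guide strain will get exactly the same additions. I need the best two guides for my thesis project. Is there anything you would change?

Yes, leave the arabinose out. At 0.2% it holds GusA low even with glucuronide present, probably through catabolite repression. Your matched control would drop too, leaving little room to distinguish your best guides from mediocre ones. Basal pBAD expression can be enough for about 100-fold knockdown.

Begin with three guides against the early non-template strand, plus your no-guide strain with and without pNPG. Dilute overnights 1:50 into selective LB with your 1 mM pNPG and no sugar, and give them three hours at 37°C. Wash, take OD600, and permeabilize with SDS and chloroform. Add 20 µL of cells to 80 µL of 1.25 mM buffered pNPG at pH 7.5 and follow A405. Normalize the linear slopes to OD600, then divide the induced control's value by each guide's.

You want pNPG to lift the control roughly 100-fold and good guides to cancel most of that rise. If they do, run all ten this way. If none does, work upward from very little arabinose, checking that control activity holds, since no dose is known to be harmless.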